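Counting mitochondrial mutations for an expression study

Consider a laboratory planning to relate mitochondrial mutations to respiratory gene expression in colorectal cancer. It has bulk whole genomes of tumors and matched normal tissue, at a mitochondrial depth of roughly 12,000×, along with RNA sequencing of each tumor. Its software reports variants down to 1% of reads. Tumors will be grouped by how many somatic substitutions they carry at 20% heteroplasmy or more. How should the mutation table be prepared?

Apply the study's 20% requirement to the calls before counting anything. This determines which variants reach the analysis, whatever the software lists beneath it.

Cutoffs need special thought when a count from bulk tumor genomes includes variants at 1–5% heteroplasmy. That range can contribute an overabundance of T>G substitutions, possibly of technical origin, even with very deep reads and strict filtering. Routine counts therefore begin above 5%. In this design, every counted variant is at four times that level or higher, so ordinary somatic calling is sufficient.

1. Call variants with Mutect2 in mitochondrial mode, and separately with a tumor-normal caller based on SAMtools mpileup.

2. Retain the single-base substitutions that both programs report for a given tumor.

3. Exclude calls at mitochondrial positions 513–525 and 3105–3109.

4. Calculate heteroplasmy as the number of mutant reads divided by the total reads at the position. Keep variants at 20% or more in the tumor. At 12,000×, this corresponds to at least 2,400 mutant reads.

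5. Require the same allele to be below 1% in the patient's normal tissue.

6. Require at least two supporting tumor reads on each strand.

7. Record the patient, position, substitution and heteroplasmy of each remaining variant, and total the variants for each tumor. Keep tumors with no qualifying variant in the table with a count of zero.

The group labels should carry the definition used. A tumor in the zero group, for example, is described as having no somatic substitution at or above 20% heteroplasmy, since that is what was measured.

The laboratory can then form its groups directly from this table and compare respiratory gene expression between them as planned.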